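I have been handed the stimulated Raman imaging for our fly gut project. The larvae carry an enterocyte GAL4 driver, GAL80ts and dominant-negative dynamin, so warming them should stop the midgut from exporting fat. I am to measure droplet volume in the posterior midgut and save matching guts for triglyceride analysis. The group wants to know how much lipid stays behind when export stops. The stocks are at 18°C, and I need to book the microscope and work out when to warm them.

My first thought was to warm them the day before, giving GAL80ts plenty of time to release. That could cost me the signal. With dynamin blocked, droplets increase within 3 hours and fill most of the posterior midgut by 6, but they are strongly reduced by 24. Whatever microscope I use, a day-old block could look normal or even lean, so I will book for about 6 hours after the shift.

Storage changes at the rate of uptake plus synthesis, minus export and consumption. Export seems to fail first because it needs endocytosis of lipid transfer particle. Uptake may fail later, since dynamin also supports some delivery to the plasma membrane, although that explanation is untested.

My plan has five steps.

1. I will stain with Nile red at 0, 3, 6, 9, 12 and 24 hours after moving larvae to 29°C, using our stage and food, with driver-only larvae warmed alongside.
2. I will take the earliest time that resembles lipophorin knockdown. If I cannot fit in the pilot, I will keep 6 hours.
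3. I will grow larvae nearly to the required stage at 18°C, then transfer them to prewarmed food in staggered batches, so that the microscope queue does not lengthen anyone's induction.
4. I expect extra triglyceride, but images will not give me its fold change. I will assay spare guts to scale the internal standard and normalise the final values to polar lipid.
5. I will stain siblings at harvest. If we have antibodies, I will look for lipid transfer particle building up at enterocyte boundaries, with lipophorin distribution unchanged. Sparse droplets will send me to earlier times first.

The timings rest on qualitative images of second instars, so our peak may differ. If we add lipophorin knockdown, its retention will last, and I should compare species proportions as well as totals.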